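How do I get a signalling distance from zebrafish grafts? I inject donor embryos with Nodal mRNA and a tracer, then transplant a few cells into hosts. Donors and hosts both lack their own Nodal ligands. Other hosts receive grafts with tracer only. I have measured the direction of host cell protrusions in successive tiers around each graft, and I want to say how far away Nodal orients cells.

Repeat both grafts with donors and hosts lacking maternal and zygotic Oep, the essential Nodal co-receptor, keeping the mRNA dose unchanged. An overexpressing graft might disturb distant protrusions without signalling, and your present comparison would count that as reach.

Within each mutant, subtract the tracer-only score from the Nodal score, tier by tier. Each needs its own reference because their cells may behave differently. Then subtract the oep difference from the ligand-mutant difference, calculating intervals across embryos. Count only consecutive tiers with a clear excess. This works provided nonspecific disturbance is comparable in both hosts.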